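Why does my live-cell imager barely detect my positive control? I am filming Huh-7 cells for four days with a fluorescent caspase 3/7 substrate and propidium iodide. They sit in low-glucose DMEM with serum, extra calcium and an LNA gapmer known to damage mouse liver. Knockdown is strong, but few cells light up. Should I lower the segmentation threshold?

Change the sugar first. Even low-glucose DMEM contains about 5.5 mM glucose, letting hepatoma cells survive mitochondrial injury through glycolysis, so there may be little death to image. Film for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Forced reliance on mitochondria should make both signals clearer. Run glucose wells alongside, comparing each condition with its own oligo-free wells. Evidence across gapmers is sparse, so verify that untreated cells and those given a tolerated gapmer stay healthy.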